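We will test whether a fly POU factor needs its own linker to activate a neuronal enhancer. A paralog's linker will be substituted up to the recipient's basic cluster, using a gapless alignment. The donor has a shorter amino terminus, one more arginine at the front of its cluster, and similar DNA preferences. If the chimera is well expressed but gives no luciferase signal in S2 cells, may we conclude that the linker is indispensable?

That conclusion would rest on one construct whose junction touches a second working element. When an alteration disturbs two functions, the whole loss tends to be credited to the one under study. Pharmacologists meet this with a mutation meant to stop BRAF kinase pairing: it also weakens the binding of some inhibitors, so a lost drug response overstates the need for pairing.

Here the unplanned change is to the DNA-binding cluster. Your alignment places the donor's leading arginine in the linker, and transferring it lengthens the recipient's basic run. A silent reporter might therefore exaggerate the linker's role. One arginine apparently has that effect in mouse Oct4, though the evidence covers a single protein pair and may not extend to flies.

Please realign the clusters as complete units, matching both ends and putting a gap within the shorter. Take donor sequence only up to the start of the donor's cluster, then continue with the recipient's entire cluster, accepting the change in length. Assay this construct, your original and wild type at matched expression. Claim a linker requirement only to the extent that both chimeras are impaired.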